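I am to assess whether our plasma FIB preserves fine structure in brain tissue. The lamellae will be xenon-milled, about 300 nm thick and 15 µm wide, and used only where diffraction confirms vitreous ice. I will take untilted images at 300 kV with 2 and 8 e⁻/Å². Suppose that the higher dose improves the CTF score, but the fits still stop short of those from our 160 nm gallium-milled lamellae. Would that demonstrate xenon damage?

With tissue, everyone's first doubt will be the freezing, but the diffraction check excludes crystalline areas. My own doubt is about arguing by elimination, from "not noise" to "damage", when the signal is integrated over unequal depths. An intact object can lose its finest features in projection simply because its layers give slightly different responses. No amount of counting brings those responses into agreement.

The xenon lamellae would span nearly twice the defocus range of the gallium ones, which probably flattens their outer Thon rings. My comparison is therefore tilted against xenon, and I might talk the lab out of a useful milling method.

In cell lamellae, the supposed result is ordinary. From about 1 to 9 e⁻/Å², the score of an untilted image rises while its fitted resolution stays roughly fixed, and thicker areas fit less far. I can only suspect the same of plasma-milled tissue, but that is enough to block the conclusion. It wouldn't clear xenon either.

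I will ask for thinner xenon lamellae, down to about 160 nm, with gallium lamellae of the same tissue covering the same range. For each site I will measure thickness in a tomogram, and record score and fitted resolution separately at zero tilt relative to the lamella, using one dose throughout. If thickness explains the gap, the xenon fits should lengthen with thinning and join the gallium curve. I will pursue damage only if they still fall short at matched thickness.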